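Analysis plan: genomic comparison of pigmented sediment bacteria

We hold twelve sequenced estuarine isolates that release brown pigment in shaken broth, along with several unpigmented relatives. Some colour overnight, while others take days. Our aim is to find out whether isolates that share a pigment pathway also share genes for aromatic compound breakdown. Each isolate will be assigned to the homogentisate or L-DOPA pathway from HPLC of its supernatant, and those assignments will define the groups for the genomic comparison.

Each isolate will be sampled at its own first visible browning. Free homogentisate (HGA) can fall to traces within about half a day of that point, long before darkening ends. A common harvest time could miss HGA in both fast and slow isolates, so our groups might reflect browning speed more than pathway.

1. We will locate each isolate's colour onset in a pilot culture, following filtered supernatant at 400 nm.
2. In fresh cultures, we will sample immediately at first colour, and before and after it at intervals of at most 12 h. Unpigmented relatives will be sampled alongside. Support for this timing comes mostly from one high-yielding *Aeromonas* strain, so these series will also test it in our isolates.
3. We will pellet cells at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, recentrifuge and store at −20°C.
4. Samples will be diluted threefold in 10 mM acetic acid and filtered at 0.45 µm.
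5. We will inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm), eluting at 1 mL/min with 90% 10 mM acetic acid and 10% methanol.
6. We will read HGA at 290 nm and L-DOPA at 260–280 nm against our own standards, confirming peaks by spiking.
7. Isolates with confirmed HGA at any time point will be provisionally classed as pyomelanin producers. Any negative isolate whose onset was missed will be regrown and sampled earlier. Those showing only L-DOPA will remain unassigned, since that compound also occurs without pigment.
8. In a genetically tractable representative, we will test whether deleting *hppD* removes HGA and colour, and whether complementation restores both.

The genomic comparison will begin only after these assignments are fixed, and unassigned isolates will be reported separately.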